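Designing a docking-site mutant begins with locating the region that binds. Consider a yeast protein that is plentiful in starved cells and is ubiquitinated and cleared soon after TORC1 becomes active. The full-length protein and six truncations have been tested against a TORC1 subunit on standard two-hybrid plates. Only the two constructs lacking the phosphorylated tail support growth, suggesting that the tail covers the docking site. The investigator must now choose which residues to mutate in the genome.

The map must be checked before any residues are chosen. Removing the tail may simply let a fragment escape the proteasome on nutrient-containing agar. In that case, the pattern reflects which constructs survive, and mutations based on it could target the wrong region.

Retest the entire series with the proteasome inhibited. Mix 5 mL of a 15 mM MG-132 stock in DMSO and 0.3 mL of 10% SDS, which aids uptake, into each liter of 55°C agar. The final levels are 75 µM, 0.5% DMSO and 0.003% SDS. Include plates lacking only the drug, select for each reporter separately, and grow tenfold dilutions for three days at 30°C. Rapamycin is a poor substitute, since it both restricts growth and acts on the bait.

Count constructs that beat the negative control despite similar growth without reporter selection. If tail-bearing constructs now score, degradation probably concealed their binding. Because the recipe is not widely validated, exclude a region only after immunoblotting shows that its fragment accumulated. Then mutate the region shared by the binders, after confirming it in vitro.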